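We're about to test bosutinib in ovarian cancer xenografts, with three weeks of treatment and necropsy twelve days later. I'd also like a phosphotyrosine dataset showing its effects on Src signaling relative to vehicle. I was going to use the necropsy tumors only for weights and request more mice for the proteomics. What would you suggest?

Freeze those necropsy tumors, because they may save you the extra mice. With dasatinib in resistant triple-negative breast xenografts, target phosphorylation is still reduced one to three weeks after treatment, despite rapid drug clearance.

Since your drug and tumor differ, first immunoblot a few alongside vehicle tumors of comparable size. Measure Src pY419, total Src, and both forms of one substrate. Lower phospho-to-total ratios mean you should profile this tissue. Totals that fall in parallel point toward altered abundance or cell composition. If nothing is lower, request the mice and harvest within hours of dosing.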